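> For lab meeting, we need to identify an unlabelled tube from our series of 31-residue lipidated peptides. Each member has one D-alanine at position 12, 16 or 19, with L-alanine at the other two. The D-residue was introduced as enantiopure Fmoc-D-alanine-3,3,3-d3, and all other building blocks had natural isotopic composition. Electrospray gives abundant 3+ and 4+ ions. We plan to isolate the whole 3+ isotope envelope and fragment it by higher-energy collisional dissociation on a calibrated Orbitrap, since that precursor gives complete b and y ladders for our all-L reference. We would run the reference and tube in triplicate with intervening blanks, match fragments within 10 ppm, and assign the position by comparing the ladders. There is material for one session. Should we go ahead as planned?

My first worry is that these peptides are stereoisomers, and ordinary fragment masses cannot distinguish D-alanine from L-alanine. But here the D-residue carries three deuteriums, so every fragment containing it is 3.019 Da heavier than its counterpart in the reference. I only need to locate that shift, with no reliance on subtle intensity differences.

Do the ladders separate all the candidates? For position 12, the shift begins at b12 and y20. For position 16, it begins at b16 and y16, and for position 19, at b19 and y13. So b12 to b15 are heavy only for position 12, while y13 to y15 are heavy only for position 19. Position 16 leaves both sets light but shifts b16 to b18 and y16 to y19. Each answer has several supporting ions from both directions.

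Could the label wander during collisional activation? Scrambling is a serious problem for exchangeable deuterium on nitrogen or oxygen, but these atoms are bound to a methyl carbon and should stay put, both in solution and during ordinary backbone cleavage.

Could natural isotopes imitate it? Three carbon-13 atoms add 3.010 Da, which can fall within 10 ppm of the labelled mass at these fragment sizes. However, isolating the whole envelope preserves each fragment's isotope pattern. An unlabelled fragment would still show its strong lighter peaks, whereas a labelled one moves as a whole cluster, and the reference shows the difference directly.

The lipid might divert fragmentation, or the D-residue might weaken a particular cleavage. Yet the reference already gives complete ladders from this charge state, and losing one or two ions would not defeat such a redundant assignment. That also leaves me no reason to spend scarce material on the 4+ ion or another fragmentation method. The blanks cover carryover.

I am confident that this will identify the tube in one session. We should go ahead as planned and read the position from where the mass shift begins.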